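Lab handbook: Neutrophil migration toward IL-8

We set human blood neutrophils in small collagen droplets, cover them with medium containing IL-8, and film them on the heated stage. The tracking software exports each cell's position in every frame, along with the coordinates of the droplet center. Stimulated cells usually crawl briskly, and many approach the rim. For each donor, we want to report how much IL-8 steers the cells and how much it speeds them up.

It is tempting to subtract the outward velocity measured with equal IL-8 in gel and medium. That can remove real chemotaxis, because cells may still drift outward there. Collagen may adsorb IL-8 and leave a gradient, although evidence is limited.

1. Subtract the outward velocity of IL-8-free droplets instead, because they cannot contain a gradient of added attractant.
2. Confirm inward movement with IL-8 in the gel only, because direction should follow the attractant.
3. Compare speeds in equal-IL-8 and IL-8-free droplets to measure chemokinesis.
4. Report the equal-IL-8 drift separately, since it may include steering.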